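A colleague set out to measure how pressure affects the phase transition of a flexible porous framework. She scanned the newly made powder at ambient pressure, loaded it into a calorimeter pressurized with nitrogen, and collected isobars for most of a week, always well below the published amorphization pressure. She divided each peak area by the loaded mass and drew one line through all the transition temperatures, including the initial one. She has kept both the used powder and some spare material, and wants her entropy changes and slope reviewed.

The analysis assumes that the powder stayed the same all week. Gas that enters the pores can, within hours, lastingly shift the transition by tens of kelvin and deactivate much of the mass, partly by forming a dense polymorph that evacuation is unlikely to reverse. Published thresholds depend on the medium. Above all, she should characterize the used powder as a new material.

1. Establish a baseline on spare powder with calorimetry and diffraction across the transition. Quantify what never transforms, and check particle size, since coarse crystals may not switch.

2. Decide whether gas is wanted. Studying the empty framework requires a non-penetrating fluid, such as silicone oil.

3. If keeping nitrogen, expose fresh portions for increasing times, from hours to a day or more, and rescan at ambient pressure until the results level off. Scan these and the used powder widely, because the peak may be faint and far away.

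4. Run quantitative diffraction on recovered powder above and below its transition. Calculate f = 1 − w(dense) − w(untransformed), using fractions of total mass. Report both ΔS(total), which predicts the calorimeter signal, and ΔS(active) = ΔS(total)/f. The latter is a lower bound if some inactive material cannot be quantified.

5. Pair the isobars with the ambient scan taken after exposure, but fit dT/dp to pressurized points alone, since some gas probably escapes on decompression.

6. Check the slope against Δv/ΔS(active), where Δv is the specific volume change, and compare isobaric heats with isothermal pressure sweeps. Shrinking heat with a nearly steady slope suggests growing inactive mass. Recheck before reuse, as storage and further runs can bring more losses.

The evidence comes from ZIF-4 in nitrogen, with gas loading inferred and reactivation untested. Her exposure series will show how much this matters for her framework.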